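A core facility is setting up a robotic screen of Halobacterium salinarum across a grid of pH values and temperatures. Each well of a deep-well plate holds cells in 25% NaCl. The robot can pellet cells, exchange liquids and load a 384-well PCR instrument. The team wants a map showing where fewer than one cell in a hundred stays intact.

**1. Would routine propidium monoazide (PMA) treatment suffice?**

No. Brine, and apparently the S-layer, leave several percent of dead-cell DNA amplifiable.

**2. What should the robot do?**

It should transfer cells into protective 2 M NaCl, 25 mM KCl and 15% sucrose, then disaggregate S-layers with 5 mM EDTA. Paired wells, with and without 50 µM PMA, undergo dark incubation, illumination and amplification of about 580 bp.

**3. Is either EDTA or length optional?**

No. Delaying killed controls beyond ten cycles takes both. Confirm that live controls barely shift.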